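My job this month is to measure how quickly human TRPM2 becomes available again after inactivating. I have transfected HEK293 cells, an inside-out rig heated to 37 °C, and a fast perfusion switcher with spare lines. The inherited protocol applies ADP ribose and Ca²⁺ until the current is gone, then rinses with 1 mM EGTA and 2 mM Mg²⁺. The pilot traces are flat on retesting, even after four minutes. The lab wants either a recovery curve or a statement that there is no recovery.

Before calling this irreversible, I need a rinse suited to the inactivated state. If Ca²⁺ promotes inactivation, detailed balance says that state binds it more tightly. Recovery rate is about k₀/(1 + [Ca²⁺]/K), with k₀ the Ca²⁺-free rate and K that state's apparent dissociation constant. EGTA leaves around 1 nM, apparently enough to keep human channels trapped. Reaching low picomolar Ca²⁺ is the change that matters most.

First, I will make 140 mM Na-gluconate, 10 mM PIPES and 10 mM of the chelator CDTA, brought to pH 7.1 with NaOH. The Mg²⁺ must go because it competes for CDTA. ADP ribose stays out because it stabilizes the trapped state.

Second, every bath solution gets 10 µM dioctanoyl-PIP₂ to maintain the lipid and 200 µM AMP to block TRPM4-like currents. The pipette gets 1 mM EGTA.

Third, if I must substitute a chelator, I will estimate free Ca²⁺ as its apparent dissociation constant times total contaminating Ca²⁺, divided by unbound chelator. Levels between low picomolar and 1 nM are untested.

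Fourth, I will inactivate with 32 µM ADP ribose and about 110 µM free Ca²⁺, then wash, sampling from ten seconds to several minutes. Test pulses will be few, rapidly switched and 1–2 s long, since recovered channels inactivate unusually quickly.

Fifth, I will fit normalized peaks against cumulative wash time, excluding pulses, and report both time constant and plateau. I expect partial recovery.

Finally, I will give one patch equal washes in EGTA and then CDTA. Recovery only after CDTA would support trapping. Zebrafish TRPM2, which recovers even in EGTA, is my positive control.

My report will note that the human evidence is qualitative, that picomolar values are calculated from 25 °C constants, and that CDTA might remove structural metals. I cannot infer recovery in living cells, where Ca²⁺ is far higher.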